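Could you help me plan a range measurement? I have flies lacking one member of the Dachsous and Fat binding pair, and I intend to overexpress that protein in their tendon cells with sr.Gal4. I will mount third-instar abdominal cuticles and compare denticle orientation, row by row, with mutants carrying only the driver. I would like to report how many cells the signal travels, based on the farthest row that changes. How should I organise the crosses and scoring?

Taking the farthest changed row could give you two cells when one is the best bet. Some adjacent rows clearly repolarise in this skin, and rows two cells away shift weakly, but similar distant shifts appear when the binding partner is absent. They are probably nonspecific, so your most important addition is a control lacking that partner.

1. Raise four genotypes together: your mutant and the partner mutant, each with the driver alone and with driver plus transgene. Use one construct and matched backgrounds, ideally siblings. Each mutant needs its own baseline because their starting patterns differ.

2. Assign distances from cell outlines, as mutant rows are irregular. Rows 1, 2, 4 and 5 touch tendons, while rows 0 and 6 are two cells away. Row 3 lies between sources and is ambiguous.

3. Score blind. For every row in every larva, calculate (anterior-pointing − posterior-pointing)/(all denticles, including sideways ones). Five larvae per genotype will get you started, though that may miss a weak relay.

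4. Confirm that adjacent rows show no clear repolarisation in the partner mutant. Then compare row 0 with row 1, and row 6 with row 5, to see whether each distant row follows the intervening one.

5. As a first estimate of the excess, calculate (experiment − its baseline) − (control − its baseline), with a confidence interval across larvae. This assumes that nonspecific effects are additive and similar in two mutants that lack different genes.

6. Count only excess in the direction the intervening row turns. A distant shift that the control equals does not count, whereas a clearly larger one that follows its neighbour makes relay plausible.

Report the range as the unbroken run of cells, counted from the tendon, that respond clearly more than the control.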